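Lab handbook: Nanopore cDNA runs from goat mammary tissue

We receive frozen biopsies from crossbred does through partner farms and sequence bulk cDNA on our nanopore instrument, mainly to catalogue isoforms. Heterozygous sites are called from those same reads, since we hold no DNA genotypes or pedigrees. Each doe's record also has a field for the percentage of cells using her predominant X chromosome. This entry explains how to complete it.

Entering the X allele ratio directly could label a doe as skewed when her sample is imbalanced throughout the genome, perhaps through contamination or chimerism. Longer reads do not prevent this.

1. Correct mapping bias and discard SNPs whose mean reference fraction across does falls outside 0.40–0.60, because alignment can favor one allele.
2. Keep each gene's deepest SNP with ten reads per allele, to limit miscalls and double counting.
3. Omit pseudoautosomal and escape regions, which both X copies express.
4. Fold at least ten reference fractions as x = max(r, 1 − r), because phase between genes is unknown. Fit Normal(x; μ, σ) + Normal(x; 1 − μ, σ) by maximum likelihood, with μ between 0.5 and 1.
5. **Process the two autosomes nearest the X in size identically, from variant calling onward.** X-inactivation cannot unbalance them. Expect 0.50–0.60, but confirm that baseline on our instrument.
6. **Reject the sample if either reaches 0.60**, however tight the X fit, because the same disturbance may affect the X.
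7. Otherwise, record 100μ as the approximate percentage, with parental origin unknown.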